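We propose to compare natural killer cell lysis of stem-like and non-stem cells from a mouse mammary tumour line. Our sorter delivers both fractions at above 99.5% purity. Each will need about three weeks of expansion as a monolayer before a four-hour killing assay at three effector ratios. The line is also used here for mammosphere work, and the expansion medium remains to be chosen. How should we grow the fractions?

Review: Most readers will ask about cross-contamination at the sort, but your purity leaves little to improve there.

I am more concerned by the weeks between defining the populations and testing them. Culture conditions influence both which cells survive and what their descendants become, and conditions that enrich a type need not preserve it. Reaching for your sphere medium could therefore leave you measuring lysis of a mixture, and missing a real difference in immune susceptibility.

In ras-transformed human mammary cells, serum-free mammosphere medium can let attached CD44-high/CD24-low cells generate epithelial CD44-low/CD24-high cells inside two weeks, while sorted non-stem cells perish. Unexpectedly, a supplemented serum medium can maintain both monolayers for around a month. This is unexplained and inconsistent across labs, so it only suggests a candidate for your mouse line.

Add a 14-day pilot with both fractions attached. Include sphere medium, the line's usual medium, and DMEM:F12 (1:1) containing 10% foetal calf serum, 10 ng/mL EGF, 10 µg/mL insulin and 0.5 µg/mL hydrocortisone. Choose whichever preserves viability, markers and morphology in both, then restain weekly and on the day the killer cells are added.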